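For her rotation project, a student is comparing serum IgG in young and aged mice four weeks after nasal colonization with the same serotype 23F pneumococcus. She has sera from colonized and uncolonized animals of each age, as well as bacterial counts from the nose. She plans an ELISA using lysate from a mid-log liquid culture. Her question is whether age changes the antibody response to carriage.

**1. Why would similar readings leave her question open?**

Colonizing pneumococci grow as biofilms and express a different mix of proteins from cells in liquid culture. Her coating may capture only part of the induced IgG, and an age difference could lie in the part it misses.

**2. How should she change the experiment?**

She should add a biofilm coating. After confirming strong biofilm formation with crystal violet, she should harvest washed adherent cells from a 24-hour static culture and lyse them exactly as she does the mid-log cells. She should coat each lysate at 2 µg/mL and test all sera on both at an unsaturated dilution. If her isolate forms biofilms poorly, she needs to include a strong former.

**3. How should she interpret a difference seen only on biofilm lysate?**

It would suggest that the groups differ in antibodies that broth lysate detects poorly. Before attributing it directly to age, she should check that uncolonized animals read low and that carriage densities are comparable. Evidence for the biofilm advantage covers few strains, so she should present both sets of readings.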